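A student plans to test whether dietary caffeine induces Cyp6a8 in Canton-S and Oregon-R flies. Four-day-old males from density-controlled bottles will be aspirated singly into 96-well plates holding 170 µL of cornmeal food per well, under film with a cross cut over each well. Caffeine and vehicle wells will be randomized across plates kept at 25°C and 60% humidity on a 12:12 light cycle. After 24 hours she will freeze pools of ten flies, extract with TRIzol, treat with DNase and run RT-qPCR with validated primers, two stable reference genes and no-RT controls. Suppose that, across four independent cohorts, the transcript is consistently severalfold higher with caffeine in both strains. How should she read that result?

Housing flies in small wells raises the possibility that stress, rather than caffeine, alters a detoxification transcript. A standard well holds roughly 350 µL, so 170 µL of food leaves several millimeters of headroom and ample food and moisture for one male for a day. The cut film admits air, and the humidity limits drying. Vehicle flies share the same confinement, while randomization spreads edge effects across treatments. Caffeine is not appreciably volatile at 25°C, so transfer between wells is unlikely.

Caffeine is bitter and could reduce feeding, and it also disturbs sleep. Either might contribute to a change in expression. However, both would be consequences of dietary caffeine, so they bear on how the response arises, which this experiment does not claim to establish. A severalfold rise in a cytochrome P450 transcript is also a natural response to an ingested plant alkaloid.

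Measurement artifacts are well covered. DNase and no-RT controls address genomic DNA, validated primers address amplification of related P450 genes, and two stable references make a normalization error of that size improbable. The strains may differ in basal expression, but each is compared with its own vehicle group, with sex, age and rearing density controlled.

None of these concerns is likely to overturn the result. She can conclude with good confidence that 24 hours of dietary caffeine at the tested dose induces Cyp6a8, measured as whole-fly transcript abundance, in adult males of both strains, and she can go ahead as planned.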